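An antibody researcher would naturally assume that a reagent which blocks a human protein, but not its mouse counterpart, is species-specific. Yet an antibody against the cell-death protein BAK can fail on the mouse version after incubation on ice and work after warming. It binds more slowly there, possibly because a loop must move aside.

More generally, a control can succeed in conditions that are wrong for the reaction it is supposed to vouch for.

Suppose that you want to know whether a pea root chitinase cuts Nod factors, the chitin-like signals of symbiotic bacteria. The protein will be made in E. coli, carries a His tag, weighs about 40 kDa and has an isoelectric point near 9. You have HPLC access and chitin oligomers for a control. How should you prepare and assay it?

Chitin, like human BAK, may be the forgiving target. One plant chitinase cuts it after customary extraction at pH 8 and assay at pH 5, but reveals its Nod factor activity under different treatment. The pea enzyme could be similarly misjudged. Warming is not the remedy here, though: assay acidity and protein instability are the suspects, and neither is proven.

Before accepting any negative, extract cold at pH 7.5, immediately mix the purified protein with an equal volume of glycerol, and neutralise it. Use it fresh, diluting away the imidazole left from purification instead of dialysing. Try 0.25 µg/mL enzyme with 60 µM Nod factor in pH 7 phosphate for 12 hours at 37 °C, alongside an empty-vector control.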